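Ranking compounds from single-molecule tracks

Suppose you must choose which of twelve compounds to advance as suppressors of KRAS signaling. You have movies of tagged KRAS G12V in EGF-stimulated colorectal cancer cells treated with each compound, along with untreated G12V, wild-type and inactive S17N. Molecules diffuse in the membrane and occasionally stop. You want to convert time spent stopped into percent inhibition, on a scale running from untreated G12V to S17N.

The ranking depends on the inactive end of the scale, and S17N is the wrong choice for it. KRAS stops when it binds any slow partner, including its activator. After EGF, the exchange factor SOS1 is trapped about twice as much as the effector BRAF. S17N holds exchange factor tightly, which probably explains why it can stop more than oncogenic KRAS does. Your scale would then run backward.

1. Use serum-starved or receptor-inhibited wild-type as the low reference.
2. List each variant's upstream and downstream partners, and track them under the same stimulation.
3. Estimate trapping as Σ pᵢfᵢ, where pᵢ is the share of time in each free or bound state and fᵢ is that state's trapped fraction.
4. Image below one molecule/µm², before EGF and at matched times afterward, including two and five minutes.
5. With 33 ms frames, start with tracks of at least ten frames, a 50 nm detection radius and a five-frame minimum residence. Check these against your localization precision.
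6. Report trapped time over tracked time, event frequency and zone size. Separately, call molecules immobile if their 200 ms diffusion coefficient is below the 95th percentile for fluorophores fixed on glass.
7. Compare zone-size distributions with the partners'. SOS1 zones tend to be slightly larger than BRAF zones, while durations discriminate poorly.
8. Image KRAS and SOS1 in two colors, comparing area-normalized pair distances against an inert membrane protein.
9. Measure GTP loading by pull-down before ranking compounds. High trapping with low loading and SOS1 colocalization suggests unproductive upstream binding, so stopping alone could make you discard a useful compound.

Results from different laboratories are mixed, and the S17N effect may vanish without stimulation or with weak SOS1 recruitment. Check the order in your cells, and deplete SOS1 before naming it as the cause.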